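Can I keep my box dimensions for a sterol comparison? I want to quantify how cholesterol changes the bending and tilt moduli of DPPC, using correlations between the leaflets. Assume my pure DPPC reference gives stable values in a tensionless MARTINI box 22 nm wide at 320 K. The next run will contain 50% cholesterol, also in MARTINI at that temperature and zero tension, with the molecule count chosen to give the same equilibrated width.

Yes, you can. Reusing a box causes trouble when the new system's leaflets stop undulating together at a lower wavevector, called qd, leaving fewer points to fit. That happens when pure DPPC moves from MARTINI to CHARMM36, where qd falls from roughly 1.1 to 0.8 nm⁻¹.

You are staying in MARTINI and adding 50% cholesterol, which roughly doubles qd. With the width unchanged, you have the same wavevectors available and more of them become usable. The ordinary procedure applies.

1. Equilibrate the mixture at zero tension and measure the mean side L. Use that measured length, since the area per lipid of pure DPPC won't describe the mixture.

2. Build the upper and lower leaflet height surfaces in each frame, Fourier transform them, and calculate the cross-spectrum C(q) = Re⟨h₊(q)h₋(q)*⟩.

3. Fit the bending modulus κ, tilt modulus κθ and qd together using L²q⁴C(q)/kT ≈ (1/κ + q²/κθ)[1 − (q/qd)⁴]. Include only q < 0.9qd, and give the mixture its own fitted qd.

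4. Count the distinct nonzero values of q = (2π/L)√(i² + j²) in that range, with i and j integers. Yours start at about 0.29 nm⁻¹. The reference has seven below its cutoff of about 1.0 nm⁻¹, and the mixture should have around twenty below a cutoff near 2 nm⁻¹. Both exceed the bare minimum of four.

5. Repeat the fit on separate stretches of the trajectory and with slightly lower cutoffs, as you would for any modulus you intend to report. If the stretches scatter more than your comparison can tolerate, collect more frames.

6. Compare the two membranes' moduli with their uncertainties.

There is no shortage of wavevectors here to justify paying for a wider membrane. Keep the 22 nm box and run the cholesterol system as planned.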